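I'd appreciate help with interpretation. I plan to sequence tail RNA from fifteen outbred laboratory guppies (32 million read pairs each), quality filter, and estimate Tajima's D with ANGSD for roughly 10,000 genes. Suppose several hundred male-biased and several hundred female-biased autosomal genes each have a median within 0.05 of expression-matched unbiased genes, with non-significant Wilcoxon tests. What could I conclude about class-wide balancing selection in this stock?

Let's separate the precision of one gene from that of a class. Fifteen fish supply thirty chromosomes, which is a reasonable sample for Tajima's D, although individual genes will be noisy. If we take a rough between-gene standard deviation of 1 and 400 genes per class, the standard error of a median is about 0.06. Linkage and uncertainty in the comparison group widen that somewhat, but a class-wide shift of around 0.3 should be visible. Noise is therefore unlikely to be hiding a large general effect.

We should also consider whether RNA-based genotyping or the stock's history distorts D. Low coverage and unequal allelic expression can lose rare variants, and a founding bottleneck can raise D throughout the genome. However, we are comparing expression-matched genes in the same fish, so much of this is shared. Any remaining bias would have to cancel a real increase almost exactly in both classes, which is unlikely.

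We can conclude that neither male-biased nor female-biased autosomal genes in tail tissue show a class-wide signature of balancing selection relative to comparable unbiased genes, and that a substantial general elevation of D is unlikely in this stock. We should report the median differences with confidence intervals from resampling genomic blocks, since those set the bound more usefully than the Wilcoxon tests. The result leaves room for a small number of balanced loci, or for selection too weak or recent to shift D, and it need not extend to wild populations.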